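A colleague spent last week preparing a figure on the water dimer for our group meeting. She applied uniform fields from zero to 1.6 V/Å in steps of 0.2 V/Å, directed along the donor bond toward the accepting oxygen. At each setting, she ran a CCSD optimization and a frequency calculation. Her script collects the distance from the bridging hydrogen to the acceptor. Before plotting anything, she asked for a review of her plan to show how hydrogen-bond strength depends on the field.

Most people would start by plotting that distance and reading shorter as stronger. In this dimer, however, the contact length can stay nearly flat across her whole range while binding grows. Switching to the contact force constant would only tell her how curved the well is.

Her figure should show D(F) = 2E_water(F) − E_dimer(F). She therefore needs a single water molecule optimized at every field with its dipole aligned. Reusing a zero-field monomer would credit the hydrogen bond with stabilization that each molecule gets by itself. She should use CCSD(T) energies extrapolated to the basis set limit, and the caption should say that D includes monomer deformation and reorientation.

Her existing frequency jobs supply a supporting panel showing the donor O–H shift, ν(F) − ν(0), with the lone molecule's shift added as a control. Above about 0.5 V/Å, a growing red shift should accompany rising D. Around that field, the stretch can move red even though binding slightly weakens, so she should read the onset from D.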